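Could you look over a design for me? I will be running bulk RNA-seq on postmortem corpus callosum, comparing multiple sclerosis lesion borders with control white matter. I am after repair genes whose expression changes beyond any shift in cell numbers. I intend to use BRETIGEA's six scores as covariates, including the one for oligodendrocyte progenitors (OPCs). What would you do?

Test the OPC score first, because you will get one even if its markers disagree. They do disagree in aged cortex, but that cannot decide matters for demyelinated white matter.

Find the median pairwise correlation for each type's top 100 markers and for random genes of similar expression. Then rescore your samples 100 times, sampling 25 of each type's top 250 markers, and correlate the runs. Keep OPCs if their markers reach about 0.4, comfortably beat random genes, and score as reproducibly as the others. If they fall short, drop that covariate.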